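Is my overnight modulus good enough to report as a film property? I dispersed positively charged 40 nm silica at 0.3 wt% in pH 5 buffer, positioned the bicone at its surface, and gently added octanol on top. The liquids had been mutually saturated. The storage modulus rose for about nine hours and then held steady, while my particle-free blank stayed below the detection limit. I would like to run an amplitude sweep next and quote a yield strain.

Yes, you can go ahead, subject to the ordinary rheometry checks.

A rising modulus becomes suspect when dense particles start in the upper oil. Water dissolving in octanol can make them aggregate and fall onto the interface, where a bicone cannot tell sediment from an adsorbed film. Your silica is in the buffer, underneath the interface, so anything that settles moves away from it. You have no need for a series of settling tests at different oil water contents. Mutual saturation is also sensible here, since it limits transfer between the liquids.

I would finish the measurement this way.

1. Confirm that the plateau torque is comfortably above the instrument's minimum and that the bicone edge is still at the interface. Keep the cell covered and its temperature constant.

2. Apply the usual correction for drag from both bulk liquids, using their viscosities at the measurement temperature. Process the blank in the same way.

3. Run a frequency sweep at small strain on the aged film. Discard high frequencies at which instrument inertia dominates.

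4. Run the amplitude sweep last, since it may break the film. Hold the frequency fixed and increase strain in logarithmic steps. Check that your overnight strain lies within the range where the moduli are constant, and repeat the aging run at a smaller strain if it does not.

5. Choose a yield criterion and state it. The onset of a falling storage modulus and the crossover of storage and loss moduli are both used, but they give different values.

6. Repeat on fresh interfaces, and report the spread along with pH, salt concentration, temperature, frequency and film age.

A rise to a stable plateau above a clean blank is reasonably read as film formation in your arrangement. It also fits the attraction expected between positive particles and a typically negative oil/water interface.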